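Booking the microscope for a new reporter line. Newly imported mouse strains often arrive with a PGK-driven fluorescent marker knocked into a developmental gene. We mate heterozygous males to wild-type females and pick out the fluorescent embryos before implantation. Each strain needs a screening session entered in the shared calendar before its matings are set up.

1. Find when that strain's host gene becomes strongly transcribed by the embryo, ignoring maternal and trace RNA. PGK onset can follow the locus despite its constitutive reputation.
2. Book each strain after its own predicted onset, because earlier carriers may look dark. Expect onset around eight cells for Pou5f1, but only in blastocysts for Sox2.
3. Predict almost no positives before onset and about half afterwards, since half inherit the marker.
4. Confirm clean separation by imaging and then genotyping individual embryos, because the evidence covers only two loci.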